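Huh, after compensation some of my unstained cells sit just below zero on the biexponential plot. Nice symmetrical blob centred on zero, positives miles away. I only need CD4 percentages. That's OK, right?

Yes, that's fine, and it's what properly compensated data should look like. Unstained cells have almost no true signal in that channel, and every measurement carries some noise. Once baseline and spillover are subtracted, some events land a little above zero and some a little below. The biexponential scale is there to show both, where a log scale would pile them against the axis.

A symmetrical blob centred on zero is reassuring. Overcompensation would show up as a population dragged progressively below zero as it gets brighter in another channel, which isn't what you describe.

Go ahead and gate on your usual live, single lymphocytes, then on CD3 if it's in the panel, and put the CD4 gate in the clear gap between negatives and positives. With that much separation, its exact position will barely change the percentage, and you don't need an FMO for CD4.

Just make sure that any gate meant to include negative cells, such as your live gate, extends far enough below zero to catch the whole blob, since clipping it changes your denominator. Apply the same gates across samples, and say whether you're reporting CD4 as a percentage of T cells or of all lymphocytes.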